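An enzymologist would naturally assume that deleting a flexible loop tests only that loop. Yet published boundaries in a DNA-copying enzyme can include a hinge residue that touches the DNA. Activity collapses and the loop gets the credit, although restoring that single residue brings activity back.

Yeast researchers remove a reporter's lysines so that chains stalled on ribosomes escape disposal and can aggregate. Lysine-free GFP, however, accumulates poorly, possibly because it misfolds, and shows no aggregates in plain extracts. In both cases, an edit aimed at one property costs the protein another.

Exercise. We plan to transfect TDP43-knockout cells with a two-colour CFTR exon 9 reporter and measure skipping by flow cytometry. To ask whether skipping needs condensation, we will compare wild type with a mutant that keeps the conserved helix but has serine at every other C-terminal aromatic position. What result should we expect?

Solution. This design also removes a whole set of residues on account of one thing that they do, so any other contribution vanishes unnoticed. The aromatics correspond to the loop, and the two tryptophans flanking the helix to its hinge. Expect skipping to fall almost as far as with deletion of the whole domain, falsely suggesting that condensation is essential. Unlike the GFP problem, this defect persists at matched abundance.

Sparing the helix is insufficient because those tryptophans support splicing, by an unknown route, even though droplets survive their replacement. Change only the disordered segments' phenylalanines to serine, retaining the tryptophans and tyrosine. Include a tryptophan-only mutant, and compare all constructs at equal expression. Expect the phenylalanine mutant to splice nearly normally without condensing, and the tryptophan mutant to condense but splice poorly.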